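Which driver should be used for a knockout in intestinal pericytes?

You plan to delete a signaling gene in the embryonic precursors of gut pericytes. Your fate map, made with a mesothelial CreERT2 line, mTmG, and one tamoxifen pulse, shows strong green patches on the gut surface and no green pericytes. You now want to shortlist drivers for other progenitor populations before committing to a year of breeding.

Keep mesothelium on the shortlist, because poor recombination can hide descendants beside brightly labeled tissue. Following one pulse, Rosa26 reporters can differ beyond tenfold. Wnt2-CreERT2, for instance, switches dim R26R-EYFP far more often than mTmG, although your driver may behave differently.

Before ordering mice, induce littermates carrying either reporter. Compare labeled fractions of live cells within several litters, then score pericytes with the more efficient reporter, using anti-GFP, independent markers, and tamoxifen-free controls. Choose the driver from that map, and verify deletion of your target gene separately.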